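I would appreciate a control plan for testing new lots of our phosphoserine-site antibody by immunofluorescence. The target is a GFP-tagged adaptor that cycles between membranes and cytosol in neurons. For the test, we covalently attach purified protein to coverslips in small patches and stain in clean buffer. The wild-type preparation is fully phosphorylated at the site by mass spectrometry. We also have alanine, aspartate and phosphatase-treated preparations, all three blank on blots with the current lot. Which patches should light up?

The wild-type patches should light up, and the other three should serve as negatives.

More elaborate controls become necessary in cells when the abundant pool is unphosphorylated and the modified form passes briefly through another compartment, where it must be trapped to be seen. In that setting, an aspartate mimic that the antibody recognizes can stain where wild type does not, because phosphatases cannot erase it. Your test uses fully phosphorylated protein fixed to glass, with nowhere to move and nothing to remove its phosphate. Your blot also gives no reason to expect mimic binding.

Attach equal amounts of all four preparations to each coverslip. Stain with old and new lots in parallel, and include a coverslip without primary antibody. Image at fixed settings, subtract background, and divide antibody intensity by GFP intensity for each patch. Set limits from independent runs with the current lot.

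Pass a new lot when wild type falls within its established range and the negatives remain low. Blank wild type is a real failure here. Passing does not predict the pattern in neurons.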